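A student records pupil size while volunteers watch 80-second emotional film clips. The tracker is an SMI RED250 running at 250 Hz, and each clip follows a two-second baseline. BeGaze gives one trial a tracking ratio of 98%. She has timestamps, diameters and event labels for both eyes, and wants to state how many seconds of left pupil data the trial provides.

**1. Is the answer 0.98 × 80 seconds?**

She cannot assume so. SMI's ratio takes nothing off for time labeled as blinking, and the detector apparently sets no upper limit on blink length. If a 30-second dropout received that label, over a third of her trace would be missing despite the excellent score.

**2. What should she calculate?**

She should count raw left-eye samples that have a positive diameter and no blink label. Dividing by 250 gives measured seconds, and dividing those by 80 gives coverage. Recounting after cleaning, including removal of 100 ms before and after blinks, gives usable seconds.

**3. How should she decide whether to keep the trial?**

Alongside coverage, she should check the longest blink and reject the trial if it exceeds 5,000 ms. The baseline needs at least 200 valid samples and no blink above 500 ms. These limits rest on little evidence, so she should also plot both eyes with labels overlaid. Real blinks are brief and shared, while long or one-eyed gaps suggest lost tracking.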